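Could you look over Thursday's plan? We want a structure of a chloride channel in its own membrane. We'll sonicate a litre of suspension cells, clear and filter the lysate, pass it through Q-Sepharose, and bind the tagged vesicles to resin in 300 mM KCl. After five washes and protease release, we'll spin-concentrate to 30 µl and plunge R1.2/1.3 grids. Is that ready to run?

Nearly. You are relying on washing to deliver a clean sample, and then concentrating whatever comes off. Washing cannot remove things that stay bound until elution or are added afterwards, and an image records them all, even those too small to see individually. In your tube, residual protein, small fragments and the protease would probably add a haze around the vesicles. You could spend the whole session collecting particles too noisy to align.

Put a size-exclusion run before the grids. It can make a large difference to contrast and spreading, though the evidence is qualitative and comes from one channel. The vesicles needn't separate from one another: they pass around the beads while smaller things enter and lag behind.

Bring the eluate to 0.5 ml, spin for 2 minutes at 10,000g, and inject onto a cold Superose 6 Increase 10/300 equilibrated in elution buffer. Collect the void peak, usually around 8.5–9 ml. Only then go down to 30 µl, keep it on ice, and plunge straight away.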